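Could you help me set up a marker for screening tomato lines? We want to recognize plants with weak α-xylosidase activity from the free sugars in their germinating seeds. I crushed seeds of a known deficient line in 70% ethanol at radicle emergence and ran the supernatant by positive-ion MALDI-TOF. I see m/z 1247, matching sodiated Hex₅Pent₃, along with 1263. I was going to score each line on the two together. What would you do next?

MALDI ionizes these sugars by attaching metals, so 1263 can arise from potassium on the ordinary sugar or sodium on an oxidized one. Summing could hide a major product. Oxidation occurs in germinating xylosidase-deficient Arabidopsis seeds, but tomato needs its own check.

Run high-resolution negative-mode LC-MS/MS and look for deprotonated ions at 1223.394 and 1239.389. That 15.995 Da gap cannot come from potassium. Fragment 1239, where losing 136 Da in place of 120 Da locates the oxygen at the reducing end. If it is confirmed, score the two forms separately.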